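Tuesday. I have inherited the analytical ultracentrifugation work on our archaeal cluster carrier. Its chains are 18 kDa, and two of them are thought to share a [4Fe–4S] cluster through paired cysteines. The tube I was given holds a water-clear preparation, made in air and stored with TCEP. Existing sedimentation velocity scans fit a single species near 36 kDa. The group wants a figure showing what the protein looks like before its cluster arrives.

Ordinarily I would label that species "apo dimer," but sedimentation cannot distinguish a protein interface from two chains pinned together by zinc. I wouldn't see zinc, and TCEP only deals with disulfides. I could end up drawing the assembly order backward.

My priority is a properly stripped sample. I'll leave an aliquot overnight at room temperature in 100 mM dipicolinic acid with 25 mM MOPS, pH 7.0, since a quick EDTA wash may not suffice. Then I'll exchange it and untreated protein into identical degassed, reducing buffer and spin them at equal concentrations.

I also need the bridging cysteines changed to alanine, with folding checked by CD. That variant should sediment as monomer regardless of chelation if the bridge is there.

Finally, I'll reconstitute chelator-free protein anaerobically. If stripped wild type is monomeric, and only wild type gains a dimer boundary absorbing near 400 nm, I'll draw cluster-driven pairing. A dimer surviving mutation and confirmed metal removal is probably real.

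The precedent is thin and the metal was only inferred, so I'll request elemental analysis before and after stripping.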